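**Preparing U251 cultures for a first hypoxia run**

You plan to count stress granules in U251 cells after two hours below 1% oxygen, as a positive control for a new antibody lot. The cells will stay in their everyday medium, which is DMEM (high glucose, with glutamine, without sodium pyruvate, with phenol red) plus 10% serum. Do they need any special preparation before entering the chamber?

No special preparation is needed. A change of medium is called for when hypoxia gives few granules in a pyruvate-containing formulation, particularly one based on Neurobasal, which may interfere with their formation. The remedy then is to repeat the exposure in pyruvate-free DMEM before deciding that the cells cannot respond.

Your everyday DMEM already lacks pyruvate. U251 cells grown in it with 10% serum respond robustly within two hours, so there is no reason to replace it or withdraw the serum.

Aspirate half the medium from each dish, including the normoxic controls. Purge the chamber with nitrogen for ten minutes to get under 1% oxygen, and purge again halfway through the two hours. Fix as soon as you unseal it, because these cells lose all their granules within 15–30 minutes of returning to air, which could make a good antibody look faulty. Score the percentage of cells in which TIAR and G3BP2 coincide in cytoplasmic foci.

Leave the cells in their usual medium and carry on as planned.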